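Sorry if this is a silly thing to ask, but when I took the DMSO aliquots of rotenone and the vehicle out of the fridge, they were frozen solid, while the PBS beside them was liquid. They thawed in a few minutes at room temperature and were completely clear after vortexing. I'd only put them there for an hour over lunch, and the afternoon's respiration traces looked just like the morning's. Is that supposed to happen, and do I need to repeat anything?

Yes, that's supposed to happen, and you don't need to repeat anything. DMSO freezes at about 18.5 °C, so it goes solid in a fridge at 4 °C, while PBS stays liquid until just below 0 °C. It can even freeze on the bench in a chilly lab, and it catches plenty of people by surprise.

One brief freeze and thaw won't harm rotenone. The only real concern would be compound left undissolved after thawing, and your clear solutions and matching respiration traces show no sign of that.

Carry on with the same aliquots. During the day, keep the working tube capped at room temperature and wrapped in foil, since rotenone is sensitive to light and DMSO absorbs water from the air. For longer storage, keep small aliquots at −20 °C. Let each thaw completely before opening, then vortex and spin it briefly, because the liquid in a partly thawed tube can be at the wrong concentration.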